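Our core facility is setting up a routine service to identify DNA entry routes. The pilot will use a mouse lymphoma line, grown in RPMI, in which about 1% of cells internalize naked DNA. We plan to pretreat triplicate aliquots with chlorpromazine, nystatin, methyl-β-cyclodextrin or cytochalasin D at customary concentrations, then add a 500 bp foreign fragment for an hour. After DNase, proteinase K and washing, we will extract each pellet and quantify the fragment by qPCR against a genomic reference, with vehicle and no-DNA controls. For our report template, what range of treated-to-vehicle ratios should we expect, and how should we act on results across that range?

The tempting range is zero to one, with lower ratios implicating the inhibited route. That assumes that the recovered fragment is internal, that it comes from the same rare cells in every aliquot, and that the drugs can only reduce entry.

DNase, proteinase K and washing should remove most surface DNA, although the no-DNA control cannot show how much remains. Uniform cell loss is handled by the genomic reference. The direction of the drug effects is much less secure. Chlorpromazine is a membrane-active cationic amphiphile, nystatin forms sterol-dependent pores, and methyl-β-cyclodextrin extracts cholesterol. Customary doses can injure some lines, and here 99% of the cells are available to become new sources of signal.

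Suppose a drug lets just 3% of those cells acquire a typical load of fragment. The ratio would be about four, or about three even if the native route were completely blocked. Recruiting only 1% would make complete inhibition look like no effect. DNase should reach much of the fragment in permanently leaky cells, but cells that reseal during washing would protect it, as would cells that switch on another uptake route. Conversely, selective loss of the rare competent cells would mimic inhibition. Triplicates would reproduce all these effects, and bulk qPCR cannot distinguish them.

The template should therefore allow ratios from near zero to severalfold above one, with no fixed ceiling. The pilot needs two additions: a 4 °C incubation with DNA to estimate the background, and parallel flow cytometry with labelled fragment and an impermeant dye present during exposure. A low ratio supports a candidate route if the vehicle signal clearly exceeds background and the cells remain intact. A ratio near one does not exclude that route. A high ratio should be reported as enhanced uptake if the positive cells exclude dye. At any ratio, increased leakage or cell loss calls for a lower dose, because the risk of misassigning the route is then substantial.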